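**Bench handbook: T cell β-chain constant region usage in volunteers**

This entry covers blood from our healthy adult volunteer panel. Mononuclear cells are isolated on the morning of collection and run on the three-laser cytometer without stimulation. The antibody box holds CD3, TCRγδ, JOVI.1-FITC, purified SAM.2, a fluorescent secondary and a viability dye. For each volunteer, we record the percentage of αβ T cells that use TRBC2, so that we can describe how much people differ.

Simply counting SAM.2-positive events can understate TRBC2 usage and create false differences between volunteers. Dim positives merge with negatives to a different extent in each person, so a true value near 60% may read as low as about 40%. This does not happen in every laboratory, so check the reagent in our hands.

1. **Stain both chains in one tube.** Combine anti-TRBC2 with JOVI.1-FITC for TRBC1, CD3, TCRγδ and viability dye. Missed cells then become visible as double negatives. A fluorescence-minus-one control cannot expose them.
2. **Rule out interference.** Compare JOVI.1 brightness with and without the other antibodies, and verify that the secondary binds only the anti-TRBC2 primary. Either fault would misclassify cells.
3. **Select live, single CD3+TCRγδ− lymphocytes.** Any γδ cells left in the gate add to the double negatives.
4. **Validate on several volunteers.** This is the decisive step. Nearly every healthy αβ T cell carries one of the chains, so require two separate clusters, roughly 1–2% double positives and at most about 3% double negatives. The TRBC2+ percentage should sit within a few points of the TRBC1-negative percentage.
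5. **Replace a failing reagent.** JX1.1 and KFNM can both resolve cells clearly. Judge by separation, since affinity alone does not predict it. Rescaling to the sum of single positives will still underestimate usage.
6. **Report 100 × TRBC2+ αβ T cells / all αβ T cells** once the stain passes.
7. **Infer only when necessary.** Without a validated stain, and only with two clean TRBC1 peaks, cut at the valley and report 100 × TRBC1-negative αβ T cells / all αβ T cells as "inferred." This omits double positives and has not been verified by sequencing.
8. **Restrict step 7 to healthy, resting cells.** Activated or malignant cells may lose surface receptor. Patient samples need validated dual staining even without T cell cancer, because TRBC1 alone can show false dim subsets.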